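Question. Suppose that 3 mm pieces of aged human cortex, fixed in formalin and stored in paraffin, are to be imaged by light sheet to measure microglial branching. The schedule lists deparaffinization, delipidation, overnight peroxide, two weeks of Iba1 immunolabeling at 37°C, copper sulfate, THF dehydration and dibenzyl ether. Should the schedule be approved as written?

Model answer. The schedule exposes a finished stain to a step meant to extinguish fluorescence. Such a step may act on wanted and unwanted sources alike, so a darker field does not guarantee better contrast.

In this case copper is aimed at lipofuscin but also reaches the Iba1 label. Although that order is normal for thin sections, it can suppress specific signal in cleared blocks, probably because copper acts on the attached fluorophores. Thin processes would drop below detection, and ramified cells could be misread as retracted, activated ones.

The schedule should be revised so that copper follows bleaching and precedes all antibodies. Wash out the peroxide, then use 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness. Give two PBS washes of an hour each and one overnight. No later dose is needed, as the benefit persists for weeks.

The evidence on order is qualitative and varies among labs. Approval should depend on matched pieces, with and without copper and with no-primary controls, showing reduced pigment and preserved labeling at both edge and core under the same imaging settings.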